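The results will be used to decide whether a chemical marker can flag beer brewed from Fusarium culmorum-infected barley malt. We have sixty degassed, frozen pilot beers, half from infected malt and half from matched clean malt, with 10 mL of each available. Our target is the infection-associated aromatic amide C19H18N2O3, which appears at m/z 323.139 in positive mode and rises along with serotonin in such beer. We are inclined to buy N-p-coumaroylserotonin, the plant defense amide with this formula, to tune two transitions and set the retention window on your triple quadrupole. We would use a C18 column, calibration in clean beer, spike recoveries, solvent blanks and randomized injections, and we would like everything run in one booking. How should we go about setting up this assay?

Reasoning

An ion at m/z 323.139 fits protonated C19H18N2O3, but that fixes only the formula. N-p-coumaroylserotonin is plausible, and the parallel rise in serotonin is encouraging. However, infection stimulates tryptophan and phenylpropanoid metabolism broadly, so an isomer, such as a cinnamoyl amide of a more oxygenated tryptamine, could rise alongside serotonin too. Nothing described yet ties the beer peak to the purchased structure.

What would happen to such an isomer in this assay? It would pass the first quadrupole, but might elute outside the window and break into different fragments. Coumaroylserotonin should give the coumaroyl ion at 147 and a serotonin-derived ion at 160, whereas a cinnamoyl amide should give 131. The instrument could therefore discard the real marker entirely. Calibration and spike recoveries would still look excellent because they measure the added standard, and a single booking could end with sixty misleading negatives.

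Losses before injection worry me less. An aromatic amide can stick to filters or thaw sediment, but spikes carried through preparation should reveal substantial loss, and the marker has already been seen in beer. Coeluting beer components could suppress ionization, which calibration in matched clean beer largely handles. Blanks and randomization cover carryover and drift. Sample volume is ample, since injections take microliters, so there is plenty for checking identity.

I would buy the standard but let the beer define the method. The risk of a wrong identity is real, though I can't say it is more likely than not. Start the booking with product ion scans of 323.1 across the whole gradient on pooled infected beer, pooled clean beer, the standard and a spiked infected pool. If the infection-associated peak coelutes with the standard and matches its fragment ratios, run the sixty as proposed. Otherwise, take both transitions and the retention window from the beer peak itself, and report relative response against dilutions of the infected pool. That still tests whether the marker flags infected malt, even with its structure unassigned.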